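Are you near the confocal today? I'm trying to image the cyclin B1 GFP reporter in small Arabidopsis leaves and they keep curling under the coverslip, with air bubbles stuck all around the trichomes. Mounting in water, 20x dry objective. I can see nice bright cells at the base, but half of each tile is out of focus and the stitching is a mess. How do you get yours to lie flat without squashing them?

I'm an AI, so I can't come over, but my best bet is to mount them in perfluorodecalin with a thin spacer. It wets the leaf and fills the air spaces far better than water, while the spacer lets the coverslip hold the blade without crushing it.

1. Cut off the petiole, which often props the leaf up, taking care to keep the dividing zone at the base. If the blade still cups, make one or two small nicks near the tip.
2. Make a chamber from double-sided tape, about 0.1 mm per layer. Start with one layer for tiny leaves and add another if needed. Four dabs of vacuum grease also work and let you adjust the height.
3. Soak the leaf in perfluorodecalin for about five minutes, then mount in more of it and seal with grease, as it evaporates. If you have none today, use water with 0.01% Silwet L-77 or Tween 20, and pull a gentle vacuum in a syringe to shift the bubbles.
4. Put the abaxial side towards the coverslip if your experiment allows, since young rosette leaves have few or no trichomes there. Lower a No. 1.5 coverslip from one edge and press until it just touches.
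5. Let it settle for five minutes, then take a z-stack at each tile, with 2 to 3 µm steps and 10 to 15% overlap. Set the limits across the whole leaf, or use a focus map.

If focus drifts in the same direction across every tile, reseat the slide, because that suggests tilt. Stitch on chlorophyll or transmitted light and apply those positions to GFP, since scattered spots give the software little to align. Bright cells concentrated at the base are just what you'd expect, as division stops at the tip first.

For stubborn leaves, use a glass-bottomed dish on an inverted scope with a thin slab of 1% agarose on top. If you don't need live tissue, paraformaldehyde fixation followed by ClearSee preserves GFP and makes flattening easier.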